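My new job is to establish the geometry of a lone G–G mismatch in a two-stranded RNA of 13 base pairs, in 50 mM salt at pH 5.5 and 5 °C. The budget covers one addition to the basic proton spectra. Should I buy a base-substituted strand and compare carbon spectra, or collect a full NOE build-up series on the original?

A build-up series assumes that peak size reflects one fixed separation, yet identical bases facing each other may exchange roles. Motion of that sort can broaden a signal at every mixing time, making near neighbours seem distant throughout the series.

Here the casualty would be the syn H1′–H8 peak. I could spend the whole budget and wrongly report two anti guanines. Weak NOEs, even alongside two upfield iminos, fit a Hoogsteen pair switching between syn–anti and anti–syn, with one imino bonded and one exposed.

I'll adopt that as my working model and buy the strand, with N1-methylguanosine replacing its mismatched guanine to trap one orientation. Its C8 should lie about 4 ppm downfield of the helical anti guanines. I'll also overlay the imino spectra. The syn imino should vanish with little else changing, and if shifts spread along the helix, I won't let the analogue stand for the original.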